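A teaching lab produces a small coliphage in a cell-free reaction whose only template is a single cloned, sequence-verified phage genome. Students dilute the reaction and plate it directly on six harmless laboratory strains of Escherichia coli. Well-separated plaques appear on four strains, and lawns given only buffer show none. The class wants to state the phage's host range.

**When can plaques overstate a phage's host range?**

They can when the stock contains a second phage that infects additional strains. Environmental isolates can carry such a companion even after three rounds of plaque purification.

**Does that concern apply here?**

No. These particles came from one verified genome and were plated directly, so neither an environmental sample nor a propagation host could contribute another phage.

**What should the class report?**

They should report that the phage forms plaques on four of the six strains under these conditions. No further purity work is needed.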